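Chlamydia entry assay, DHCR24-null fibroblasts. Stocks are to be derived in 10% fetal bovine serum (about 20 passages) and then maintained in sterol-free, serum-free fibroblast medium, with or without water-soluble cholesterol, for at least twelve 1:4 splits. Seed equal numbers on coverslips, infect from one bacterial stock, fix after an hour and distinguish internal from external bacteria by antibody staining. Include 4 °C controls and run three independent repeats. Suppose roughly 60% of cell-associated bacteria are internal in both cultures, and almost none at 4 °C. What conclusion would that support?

First we need to know whether the unsupplemented cells really lack cholesterol, since they spent twenty passages in serum. Twelve 1:4 splits dilute the original material by four to the twelfth power, or about seventeen million. Without DHCR24 the cells cannot finish making cholesterol, and sterol-free medium gives them no way to restock. To hide a requirement, carryover would have to remain a meaningful fraction of membrane sterol, and we are orders of magnitude below that. The inoculum could bring a little from the cells in which it was grown, but is unlikely to restore host membranes within an hour.

Next we ask what occupies cholesterol's place. These cells accumulate desmosterol, which differs by one side-chain double bond and supports many of the same membrane properties. That sets the scope of our conclusion: we are testing the need for cholesterol itself, in cells that still contain sterol.

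Then we look at whether the readout could give false agreement. If antibody failed to reach surface bacteria, we would wrongly count them as internal, but the 4 °C coverslips would show the same error, and they are nearly blank. At 60%, we also have ample room to see a substantial fall in entry. Because our denominator is cell-associated bacteria, we are measuring uptake after attachment, and would need bacteria per cell to compare attachment itself.

We can therefore conclude that host cholesterol is not required for entry of this Chlamydia strain into these fibroblasts, and that attached bacteria are internalised to a similar extent by one hour with or without it. The result leaves open whether entry needs a sterol of some kind, and whether later inclusion growth needs cholesterol.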